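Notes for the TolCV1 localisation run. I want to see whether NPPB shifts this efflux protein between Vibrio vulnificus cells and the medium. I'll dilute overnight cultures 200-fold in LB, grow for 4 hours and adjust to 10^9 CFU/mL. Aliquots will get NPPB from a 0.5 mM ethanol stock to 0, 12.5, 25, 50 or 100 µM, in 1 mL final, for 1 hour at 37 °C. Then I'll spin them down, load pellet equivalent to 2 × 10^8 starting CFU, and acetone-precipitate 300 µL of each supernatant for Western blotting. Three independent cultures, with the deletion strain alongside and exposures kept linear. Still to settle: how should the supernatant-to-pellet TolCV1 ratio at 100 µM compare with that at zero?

Let's start with what goes into each tube. To reach 100 µM from a 0.5 mM stock, we need 200 µL in a final 1 mL, which makes the suspension 20 percent ethanol. The lower doses bring 2.5, 5 and 10 percent, and the zero tube, as written, gets none. Our NPPB series is also a steep ethanol series.

Is that enough to matter? Around 1 percent would usually be tolerable, but several percent stresses Vibrio, and 20 percent for an hour at 37 °C should badly damage its membranes and kill much of the population. TolCV1 is an outer membrane protein, so it can leave in vesicles and envelope fragments that stay in the supernatant after an ordinary spin. Acetone then precipitates it along with anything released physiologically. Some protein may remain trapped in dead cells, but with a low baseline in the medium, releasing just a few percent of the cellular pool could multiply the ratio.

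Our controls won't separate these explanations. The deletion strain confirms the band's identity, and linear exposures measure it faithfully, whatever released it. We also load supernatant from 3 × 10^8 starting CFU against pellet from 2 × 10^8, but that 1.5-fold factor is constant and cancels between doses.

So we should expect a higher supernatant-to-pellet ratio at 100 µM than at zero, most likely from ethanol damage, whether or not NPPB does anything. To test NPPB itself, we should make a stock of about 50 mM in DMSO and hold every tube, including zero, at 0.2 percent solvent. Matching all tubes at 20 percent ethanol would only compare damaged cells. We should also plate for viability after the hour and blot the supernatants for a cytoplasmic marker and another outer membrane protein, to distinguish a selective shift from lysis or general shedding.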